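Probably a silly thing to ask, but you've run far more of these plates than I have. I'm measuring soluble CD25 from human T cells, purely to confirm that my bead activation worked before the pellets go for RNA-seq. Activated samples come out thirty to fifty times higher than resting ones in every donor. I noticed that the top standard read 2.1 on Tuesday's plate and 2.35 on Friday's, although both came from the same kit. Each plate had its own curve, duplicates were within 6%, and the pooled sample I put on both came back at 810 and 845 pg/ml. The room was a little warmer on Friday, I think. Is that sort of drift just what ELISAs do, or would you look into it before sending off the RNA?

That's just what ELISAs do, and I'd send off the RNA. A top standard moving from 2.1 to 2.35 is ordinary variation between days, and a warmer room or slightly longer substrate incubation could easily account for it.

Running a curve on each plate corrects for that, and your pooled sample shows that it did. The values of 810 and 845 pg/ml differ by only about 4%, comfortably within the 10 to 15% usually accepted between plates. Your duplicates are tight too, and a thirty- to fiftyfold rise in every donor leaves no real doubt that the beads worked.

Keep each donor's soluble CD25 value in the sequencing sample sheet, since it will be handy if one later looks like a weaker responder.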